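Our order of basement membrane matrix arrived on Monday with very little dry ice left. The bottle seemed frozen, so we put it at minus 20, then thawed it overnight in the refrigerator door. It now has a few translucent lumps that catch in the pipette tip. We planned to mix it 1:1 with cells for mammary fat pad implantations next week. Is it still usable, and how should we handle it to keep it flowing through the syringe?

It's probably usable only if the lumps dissolve. They are most likely gelled matrix, since it starts setting around 10°C and refrigerator doors run warm. Shipping is less suspect if it arrived frozen.

Bury the bottle in ice at the back of the refrigerator for 24 to 48 hours, swirling occasionally. If it turns smooth, check that a 1:1 test drop gels within 30 minutes at 37°C, then freeze single-use aliquots. If lumps persist or it gels poorly, replace it. Ask the supplier now so you can keep your date.

For implantation, prechill tips, tubes and syringes, mix with cells in cold PBS, and keep everything on ice. Use a 25 to 27 gauge needle and load one syringe at a time, remixing first. Pause briefly before withdrawing to limit leakage.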